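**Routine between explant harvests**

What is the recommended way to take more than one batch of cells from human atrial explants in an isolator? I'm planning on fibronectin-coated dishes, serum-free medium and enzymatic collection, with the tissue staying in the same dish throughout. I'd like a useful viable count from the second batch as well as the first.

**Best answer**

Recoat the dish right after your first collection, using 10 µg/mL fibronectin in saline for 30 minutes. Then swap that solution for complete serum-free medium and keep growing the explants. This gives a robust second batch.

With feeding alone, atrial explants in this system deliver one normal harvest and then hardly anything. They look finished, yet cells can still be coming out and apparently failing to hold on. Bare plastic or clumps should make you suspect adhesion before you discard anything. Make the recoat routine, even where the initial outgrowth attached well.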